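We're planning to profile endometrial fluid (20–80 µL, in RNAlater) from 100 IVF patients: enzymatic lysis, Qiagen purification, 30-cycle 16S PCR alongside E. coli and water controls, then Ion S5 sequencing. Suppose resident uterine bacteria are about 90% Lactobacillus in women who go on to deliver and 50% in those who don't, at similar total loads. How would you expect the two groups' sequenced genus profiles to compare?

Your reads will reflect all the amplifiable bacterial DNA in the tube, and a few tens of microlitres of endometrial fluid may contribute very little. RNAlater, lytic enzymes, columns and PCR reagents can each add DNA even when sterile. As a rough guide, background can amount to tens to thousands of 16S copies per extraction, a range that plausibly overlaps your samples. If half the reads are background without Lactobacillus, 90% versus 50% becomes 45% versus 25%. At nine-tenths background, it becomes 9% versus 5%. E. coli only shows that amplification works, and water added at PCR misses everything upstream.

The catheter also matters, since it presumably crosses a cervix with a far higher bacterial load. A trace of mucus could rival the whole uterine contribution, often adding Lactobacillus to both groups. A sheathed catheter reduces this, but reagent blanks cannot reveal it.

Finally, RNAlater is a dense, concentrated salt solution that can hinder pelleting and, if carried over, inhibit lytic enzymes. That could selectively lose tough-walled Lactobacillus and increase the background's share. Dilution and washing should make this the smaller problem.

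I would expect the delivery group to retain more Lactobacillus on average, but with a narrower gap than 90% versus 50% and considerable overlap. The lowest-load samples will probably look alike, with reagent genera such as Ralstonia, Pseudomonas or Sphingomonas posing as residents. How much of the gap survives needs measuring. Before running all 100, pilot 16S qPCR and sequencing on some samples, paired cervical swabs, and catheter-plus-RNAlater blanks taken through the entire workflow. Include a dilute mock community in RNAlater to check lysis, and trust genus proportions only where load exceeds the blanks by roughly tenfold.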